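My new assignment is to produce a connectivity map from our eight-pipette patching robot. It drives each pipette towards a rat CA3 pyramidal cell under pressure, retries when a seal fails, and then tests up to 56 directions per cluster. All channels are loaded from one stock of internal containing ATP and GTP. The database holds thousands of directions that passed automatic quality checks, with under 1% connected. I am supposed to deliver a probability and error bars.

With so many directions my error bars will be narrow, but they could surround the wrong number. The robot pushes out internal solution just as a human operator does, and it does so eight times per cluster, plus retries. The ATP and GTP in that outflow may shut down pyramidal connections before the quality checks even begin. A circuit that is 4–5% connected could produce this database.

More runs with the same stock would only repeat any bias. I'll schedule alternating slices with all eight pipettes either standard or free of both nucleotides, since one standard pipette might expose the whole cluster. Age, temperature, subregion and spacing must match. I'll cap pressure and retries, track rundown, and collect around 500 directions per arm. Then I'll compare the connected fractions as a ratio, bootstrapping whole animals. Voltage imaging in unpatched slices would provide an independent check.

Spill is still a hypothesis, and support for the nucleotide effect comes from a single laboratory. Our own comparison has to decide it. Until it does, the map gets labelled as detection rates with this internal.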